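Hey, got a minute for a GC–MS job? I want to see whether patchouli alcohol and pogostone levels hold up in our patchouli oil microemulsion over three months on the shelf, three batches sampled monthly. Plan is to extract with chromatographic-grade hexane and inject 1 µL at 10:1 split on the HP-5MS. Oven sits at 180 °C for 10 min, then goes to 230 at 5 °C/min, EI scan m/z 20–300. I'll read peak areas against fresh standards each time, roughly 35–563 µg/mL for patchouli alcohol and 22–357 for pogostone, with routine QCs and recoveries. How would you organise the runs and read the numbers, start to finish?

The HP-5MS separates mainly by volatility, so at 180 °C hexane and its light impurities leave with the solvent front, minutes ahead of either analyte. They won't inflate your peaks.

At time zero and months one, two and three, extract weighed triplicates from each batch. Run a blank, fresh standards, then randomised samples bracketed by QCs and recovery spikes. Identify peaks by retention time and spectrum, integrate consistently, and read them against that day's curves, diluting anything above range. Convert to mg per gram of microemulsion, then plot each batch as a percentage of its starting content. If both compounds stay within your preset limits, say 90–110%, they've held up.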